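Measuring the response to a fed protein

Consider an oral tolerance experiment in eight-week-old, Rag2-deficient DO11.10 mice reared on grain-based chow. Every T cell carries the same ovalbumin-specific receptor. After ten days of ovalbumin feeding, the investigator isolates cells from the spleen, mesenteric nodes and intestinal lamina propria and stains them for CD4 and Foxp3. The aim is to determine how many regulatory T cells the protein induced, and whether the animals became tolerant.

The essential control is the same tissue from untreated mice on the same base diet. Assuming a baseline of zero can greatly overstate induction. Although these mice have essentially no thymic and very few splenic Tregs, their intestinal Foxp3+ frequency without ovalbumin can exceed the 10–30% typical of wild type. Even mesenteric nodes give little warning. Food or microbial cross-reactivity is the likely cause.

For each tissue, calculate the Treg number as the CD4+ T cell count multiplied by the Foxp3+ fraction, then subtract the untreated mean from the fed mean. Run both groups on chow and on purified casein diet, ideally begun before weaning. Purified food lowers the background but leaves some behind.

An increase may reflect conversion or expansion. To isolate conversion, transfer sorted naive Foxp3-negative cells into congenic hosts. Assess origin by examining the thymus, since background cells can match thymic Tregs in Helios, Neuropilin-1 and DNA demethylation. Establish tolerance by antigen challenge.

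This background rests on limited evidence and is not seen consistently across laboratories, so measure it in each colony.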